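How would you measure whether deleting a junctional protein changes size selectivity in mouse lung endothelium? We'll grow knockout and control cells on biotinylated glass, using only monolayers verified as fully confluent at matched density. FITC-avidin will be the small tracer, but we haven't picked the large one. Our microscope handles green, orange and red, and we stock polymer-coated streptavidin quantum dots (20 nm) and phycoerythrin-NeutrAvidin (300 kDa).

Patchy growth of the knockout would be most people's first concern, but your confluence and density checks cover that. I'd think harder about treating two chemically unlike probes as interchangeable because both are large. A ratio of large to small describes an opening only when both have passed through it. Otherwise it divides the rate of one process by the rate of another.

The opening you care about is the junction. In cultured rat microvascular endothelium, both proteins leak there, whereas the dots seem to cut through the cell bodies, perhaps by virtue of their coating. Their resting apparent permeability is about four times that of the much smaller avidin. Mouse lung cells may differ, but if they behave similarly, even your controls would seem to have lost selectivity, and a real effect of the deletion could be buried under traffic that never touched a junction.

Choose phycoerythrin-NeutrAvidin, because permeability follows size only among tracers taking one route. Confirm linear fluorescence and ample binding capacity without cells. Then apply each protein at about 0.1 µM in 1% albumin, record the free tracer's intensity, and image the glass every two minutes for twenty minutes, rinsing briefly each time. Convert the slopes to permeabilities and compare the large-to-small ratio between genotypes.

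Finally, verify the route in your own cells. Add 10 nM platelet-activating factor to strengthen the faint deposits, and lay the images over cell outlines. Look for lines along borders or spots where three cells meet before you interpret that ratio as junctional.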